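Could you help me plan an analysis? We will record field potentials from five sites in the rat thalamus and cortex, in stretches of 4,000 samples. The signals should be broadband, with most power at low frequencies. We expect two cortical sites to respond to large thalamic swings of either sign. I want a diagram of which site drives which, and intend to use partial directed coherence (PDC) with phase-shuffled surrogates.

A response to swings of either sign resembles squaring, and that puts your whole diagram at risk. In a simulated five-channel network, two quadratic links from one driver make PDC report many false links, even with surrogate testing. Partial mutual information on mixed embedding (PMIME) stays close to the real wiring there.

Run PMIME on your five sites with nearest-neighbour estimates. Allow lags up to 5 samples, or more if thalamocortical delays require it, and take each nonzero score as a link. Compare this with PDC tested against 100 phase-shuffled surrogates at p < 0.05. A much denser PDC diagram hints at nonlinearity without establishing it.

Labs differ in their findings on this effect, so simulate about 100 five-channel runs with your length and spectra. Give the thalamus two quadratic outputs of plausible strength, repeat with linear ones, and count each method's false and missed links.

If PDC rarely invents links in either version, keep it for linear connections. Otherwise, try standardised channels with iterative amplitude-adjusted surrogates. Should that fail, use PMIME, or report the wiring as unresolved if it fails too.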